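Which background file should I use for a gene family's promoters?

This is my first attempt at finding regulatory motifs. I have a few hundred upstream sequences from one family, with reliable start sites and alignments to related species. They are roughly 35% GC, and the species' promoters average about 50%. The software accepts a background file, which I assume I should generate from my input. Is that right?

That fifteen-point GC gap is what matters here. A model trained on your input treats AT-rich words as commonplace, including any that proteins really bind. Their enrichment may then be too slight to stand out from the huge number of patterns considered.

Make two files, one from a few kilobases around your start sites and another from every promoter in the species. Search with each under identical settings and retain everything either finds, as each has blind spots.

Only then deal with composition, using three tests corrected for motif count. For enrichment, p is the proportion of 10,000 dinucleotide-preserving shuffles with at least as many sites as your sequences. For position, count k sites near the start and m in the next equally long stretch upstream, then calculate the chance of k or more heads in k + m fair tosses. For conservation, compare site bases with the remainder by a one-sided rank-sum test. Trust triple passes most, but plot locations before discarding anything.

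This advice rests on limited evidence, so verify that your settings find any motifs already known in your family.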